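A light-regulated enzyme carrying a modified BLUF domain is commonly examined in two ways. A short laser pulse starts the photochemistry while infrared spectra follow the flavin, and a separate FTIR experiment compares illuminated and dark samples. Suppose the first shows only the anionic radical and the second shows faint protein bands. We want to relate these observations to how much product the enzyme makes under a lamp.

Let f be the lit fraction. Molecules enter that state at rate ΦσI, the product of quantum yield, absorption cross-section and photon flux, and leave with lifetime τ:

df/dt = ΦσI(1 − f) − f/τ.

At steady state, f = ΦσI/(ΦσI + 1/τ).

The pulsed signal scales with Φ, but occupancy depends on ΦσIτ. When that product reaches one, half the molecules are lit, however small Φ is.

Now let a fraction d be active already in darkness. The illuminated active fraction becomes d + (1 − d)f, while difference FTIR reports only (1 − d)f. Thus small Φ can hide one signal and large d the other, leaving considerable activity. This model shows what is possible, but its experimental support is sparse.

Consequently, look for any visible flavin red shift during sustained illumination, and above all measure turnover under continuous light. Compare absolute dark rates with wild type to probe d. Fit v = kcat[E][S]/(KM + [S]) across substrate concentrations, report both constants and their ratio, and verify rates using quenched reactions.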